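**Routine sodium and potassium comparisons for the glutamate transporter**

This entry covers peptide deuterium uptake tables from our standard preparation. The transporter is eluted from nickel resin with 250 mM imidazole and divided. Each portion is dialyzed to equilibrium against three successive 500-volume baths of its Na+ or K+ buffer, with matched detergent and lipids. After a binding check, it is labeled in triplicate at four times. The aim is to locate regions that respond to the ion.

1. Note the dialysis in your report. Imidazole can bias comparisons made from diluted eluate by affecting just one ion state, but three baths leave a negligible amount, so no add-back controls are needed.
2. Subtract Na+ uptake from K+ uptake for each peptide and time, because the samples now differ only in their cation.
3. Test each difference against replicate error, favoring consecutive significant times, because isolated hits may be noise.
4. Map the accepted differences as effects of the ion swap, since that is what this preparation isolates.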